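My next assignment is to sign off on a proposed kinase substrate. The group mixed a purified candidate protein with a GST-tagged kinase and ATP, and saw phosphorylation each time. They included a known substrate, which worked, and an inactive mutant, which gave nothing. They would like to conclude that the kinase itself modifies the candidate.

Ordinarily I would accept those controls, but both can pass when the candidate is modified only by the fusion preparation. Agreement with other GST-based reports would leave the same gap. I will ask for cleaved, repurified enzyme beside mock-treated fusion, each tested on both substrates under matched, linear conditions. If the background-corrected ratio of candidate to known substrate holds, I will credit the kinase in vitro. If only the candidate signal goes, I will call it dependent on the tagged preparation. If both go, I will suspect enzyme damage.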